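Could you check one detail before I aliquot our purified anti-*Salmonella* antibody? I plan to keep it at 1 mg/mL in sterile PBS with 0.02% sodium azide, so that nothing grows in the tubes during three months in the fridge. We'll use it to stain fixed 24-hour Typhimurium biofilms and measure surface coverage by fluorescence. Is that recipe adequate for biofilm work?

Yes, it is. The dose becomes a problem when azide is meant to shut down a living, established *Salmonella* biofilm, where silencing a luminescent metabolic reporter can take about 6% for 2 hours. Your azide only has to prevent growth in a clean, refrigerated reagent, which is exactly what preservative doses are for. Add 10 µL of 2% stock per millilitre of final solution, label the tubes, and keep the waste out of acids and drains. Go ahead with 0.02% and store the aliquots at 4°C.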